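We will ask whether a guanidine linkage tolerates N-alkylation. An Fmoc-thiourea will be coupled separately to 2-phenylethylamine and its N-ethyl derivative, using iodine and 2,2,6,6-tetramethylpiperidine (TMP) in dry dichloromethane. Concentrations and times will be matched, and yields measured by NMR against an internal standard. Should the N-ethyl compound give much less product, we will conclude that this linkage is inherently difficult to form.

This comparison is less even than it looks, because both flasks contain a third party able to consume the key intermediate. A common rival takes most from whichever contestant is weaker. Unrelated DNA can similarly slow the enzyme Cas12a far more with one guide than another, probably by holding it at decoy sites, so rankings depend on the background.

Here the background is TMP, itself a secondary amine. Primary amines couple well in its presence, but the N-ethyl compound may lose carbodiimide to it. A low yield could therefore condemn a linkage that another base would deliver.

Such trapping is established for morpholino amines, where TMP adducts are the major side products despite its bulk. Please test for it here by looking for thiourea plus 107.16 Da. Then repeat both arms with N-ethylmorpholine, which forms no stable adduct and, in large excess, improves morpholino yields with Fmoc retained. Begin with 10–20 equivalents, add the thiourea last, and base the conclusion on those runs.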